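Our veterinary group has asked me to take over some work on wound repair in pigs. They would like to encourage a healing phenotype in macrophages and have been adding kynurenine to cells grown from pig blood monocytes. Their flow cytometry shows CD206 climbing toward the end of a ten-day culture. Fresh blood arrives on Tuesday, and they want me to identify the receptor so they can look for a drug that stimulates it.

The long wait for CD206 stands out, especially in a cell type equipped to metabolize kynurenine. In mouse macrophages, that lag points to the cells making quinolinate, which appears to act through NMDA receptors, lowering Foxo1 and releasing PPARγ. If I go straight for the familiar aryl hydrocarbon receptor, I may send the group after the wrong agonist.

So Tuesday's cells get split in two. Half receive UPF648 to inhibit kynurenine 3-monooxygenase, and half receive solvent. Within each half I will compare vehicle, kynurenine and an equal concentration of quinolinate. What would convince me is the inhibitor silencing kynurenine while added quinolinate carries on working.

The evidence is mostly from mice, so I cannot assume that pig cells share the timing or the inhibitor sensitivity. I will follow labeled kynurenine into quinolinate in cells and medium, check that the drug cuts that flow, and choose early and late staining days accordingly.

If these cells make no quinolinate, or respond through a proven block, I will look at kynurenine itself or another branch. If quinolinate does bypass the block, NMDA receptor antagonists and knockdown come next.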